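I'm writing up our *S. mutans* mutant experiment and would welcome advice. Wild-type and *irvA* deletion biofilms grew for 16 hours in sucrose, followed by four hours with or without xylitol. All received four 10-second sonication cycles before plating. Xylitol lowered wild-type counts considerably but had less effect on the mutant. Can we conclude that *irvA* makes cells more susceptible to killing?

The gene you deleted is also required for xylitol to toughen the biofilm. Stressed wild-type cells induce GbpC, a lectin thought to crosslink them to matrix glucan, while the mutant still disperses normally. Four cycles may therefore leave large aggregates in just your treated wild type. With each aggregate forming one colony, you could get this pattern without any difference in survival.

To distinguish the explanations, take all four groups through 4, 8, 12 and 16 cycles. Image three or more fields apiece by transmitted light, and express the area of objects exceeding a pair as a fraction of all cell area.

Find the briefest routine that breaks up the most resistant group, presumably wild type with xylitol, and apply it to both strains. Try twelve cycles first, 10 seconds on and 10 off, at full amplitude in an ice-cold cup horn. Once aggregation is uniformly low and untreated viability is unharmed, plate again. Only a difference that persists supports a claim about susceptibility.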